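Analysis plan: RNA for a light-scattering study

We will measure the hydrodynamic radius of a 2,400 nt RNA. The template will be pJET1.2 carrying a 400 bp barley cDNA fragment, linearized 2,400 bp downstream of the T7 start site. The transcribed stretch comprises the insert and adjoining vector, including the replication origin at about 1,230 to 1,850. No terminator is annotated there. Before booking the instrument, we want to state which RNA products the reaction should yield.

We expect two main products: the 2,400 nt run-off and a shorter RNA ending inside the origin, between about 1,230 and 1,850 nt. On a pJET1.2 derivative transcribed across the origin at 37 °C, the short form makes up roughly half of the transcripts, although other conditions may change that share. The lack of an annotated terminator does not ensure one product, and scattering from the unfractionated RNA would give a radius averaged over a mixture.

1. We will prepare three fully digested templates, cut just before the origin, at the planned site and at a second site beyond the origin. We will aim for positions near 1,200, 2,400 and 2,800.
2. We will transcribe them side by side, treat with DNase and run the RNA on a denaturing gel with an RNA ladder.
3. We will take the origin as the likely source if both longer templates give the same short band, its size places the end within the origin, and the early cut replaces it with a somewhat shorter run-off band.
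4. If that pattern appears, we will first try replacing transcribed backbone with insert, since the study needs all 2,400 nt. Adding 1,300 bp moves the origin's near edge to about 2,530, allowing the template to end at 2,400. An origin-free template is the alternative.
5. We will check the redesigned RNA on a denaturing gel too, because new DNA may contain its own stops. If redesign is impossible, we will gel-purify the original full-length RNA.
6. If the original template gives only run-off RNA under our conditions, we will keep it.

We will collect scattering data once the preparation runs as a single band at 2,400 nt.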